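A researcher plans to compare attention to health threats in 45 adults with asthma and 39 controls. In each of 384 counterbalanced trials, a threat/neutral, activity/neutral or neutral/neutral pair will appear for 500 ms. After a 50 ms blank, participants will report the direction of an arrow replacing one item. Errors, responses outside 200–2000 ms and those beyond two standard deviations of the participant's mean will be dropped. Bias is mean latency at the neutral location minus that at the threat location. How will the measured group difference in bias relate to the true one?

The dot-probe task infers attention from a difference within each person. If attention is already at the threat location, arrows there are answered faster and the bias score is positive. General slowness cancels because it affects both locations.

Could the exclusions distort the comparison if one group loses more trials? The fixed limits catch few responses in such an easy task, errors are usually uncommon, and the two standard deviation rule removes roughly 5%, scaled to each person's own speed and variability. Losing more trials from both locations mainly costs a little precision. To create a spurious group effect, exclusions would have to differ by both group and arrow location, and nothing here suggests that. Trimming slow responses can shave a little off a real bias, but the same rule applies to everyone.

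If the pair types are equally frequent, each person has about 64 trials per location for threat pairs. Losing 10% instead of 5% leaves about 58 instead of 61, raising that person's standard error by only around 3%.

The measured group difference should therefore track the true difference at this exposure time, without important systematic distortion. It will still carry sampling noise. Assuming a trial-to-trial standard deviation of roughly 80 ms, individual scores are uncertain by about 15 ms and the group difference by at least 3 ms or so, so it should be reported with its confidence interval.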